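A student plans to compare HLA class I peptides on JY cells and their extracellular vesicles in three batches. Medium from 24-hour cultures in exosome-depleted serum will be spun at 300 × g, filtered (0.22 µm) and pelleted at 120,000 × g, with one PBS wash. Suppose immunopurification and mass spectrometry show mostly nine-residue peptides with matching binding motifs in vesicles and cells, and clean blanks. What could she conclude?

Each step of this preparation selects by size or sedimentation. The 300 × g spin removes cells, the 0.22 µm filter removes large debris and apoptotic bodies, which are typically a micrometre or more across, and ultracentrifugation collects small vesicles. The wash reduces soluble carryover.

Could dying cells still account for the peptides? Some tiny membrane fragments will pass the filter, but they would have to supply much of the pellet's HLA to change the interpretation. That is unlikely with ordinarily healthy 24-hour cultures, since few cells die, their larger remnants are removed, and B-cell lines such as JY actively release HLA-rich vesicles.

She could conclude that JY small extracellular vesicles carry HLA class I molecules loaded with conventional ligands, resembling those of the cells in length and binding motif. Nine residues is the typical class I length, the motifs point to binding by the same allotypes, and the clean blanks argue against procedural contamination. How far the individual peptides are shared is then answered by comparing sequences and abundances across her three batches.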